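A biochemist would naturally assume that a protein with a greasy lipid anchor will follow detergent when a mixture separates into layers. Yet aggregated proteins partly remain in the water and look unanchored, probably because their anchors are buried. Unfolding them first sends them into the detergent.

Electron microscopists can be misled too. Finding certain antibody fragments only on single subunits of HIV's envelope protein, they may infer that binding shatters the complete assembly. More probably, the closed assembly conceals the site. Each method reports a molecular feature only when it lies in the open.

Now consider a question of sample size.

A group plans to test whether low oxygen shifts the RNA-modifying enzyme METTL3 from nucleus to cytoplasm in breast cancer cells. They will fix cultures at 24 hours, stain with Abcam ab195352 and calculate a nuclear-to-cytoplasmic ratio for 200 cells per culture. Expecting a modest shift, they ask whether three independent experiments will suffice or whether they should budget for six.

Either number presumes that one probe sees two populations of molecules comparably. If folding or binding partners conceal its site in one population, every replicate repeats the same undercount. Cytoplasmic METTL3 would then resemble the aggregated protein or the closed assembly, and six experiments could deliver an inflated ratio and a confident, false report that nothing reaches the cytoplasm.

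This antibody has just that blind spot, although concealment is only a proposed explanation. It passes knockdown tests and recognises both pools on denaturing blots, but in stained cells it shows little beyond the nucleus.

The group should first run a pilot with Proteintech 15073-1-AP, including cells given 5 mM aspirin plus 3 mM nicotinamide for 24 hours as a cytoplasmic positive control. Once the staining agrees with fractionation and, where possible, tagged METTL3, they can use the variation between independent pilot experiments to choose their replicate number.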